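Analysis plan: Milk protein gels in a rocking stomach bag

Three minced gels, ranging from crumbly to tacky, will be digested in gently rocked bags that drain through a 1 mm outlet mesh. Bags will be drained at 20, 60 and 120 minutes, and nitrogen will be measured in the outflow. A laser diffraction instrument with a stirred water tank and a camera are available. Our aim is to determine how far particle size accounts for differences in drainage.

The usual analysis would relate drainage to laser diffraction sizes, but the instrument dilutes and stirs the sample, which can pull sticky clumps apart. Such clumps may survive rocking and stay behind the mesh, so the tacky gel would look finer than it behaves.

Our primary size measure will therefore come from undisturbed digesta. At each time, a parallel bag will be emptied gently into a tray and photographed at once in its own liquid. Pieces that move together on tilting will count as one object, without watershed splitting. We will calculate d = 2√(area/π) and compare the area share above 1 mm with nitrogen passage.

That material will then be dispersed and rephotographed. We will divide the intact area-weighted median diameter by the dispersed one, taking values above one, beyond replicate scatter, as evidence of clumping. The crumbly gel will indicate accidental overlap. Laser diffraction will describe the constituent fragments only.

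Because this paired measurement has not been validated, a pilot will check whether retained material disperses into pieces below 1 mm. Conclusions will apply to this rocking regime.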